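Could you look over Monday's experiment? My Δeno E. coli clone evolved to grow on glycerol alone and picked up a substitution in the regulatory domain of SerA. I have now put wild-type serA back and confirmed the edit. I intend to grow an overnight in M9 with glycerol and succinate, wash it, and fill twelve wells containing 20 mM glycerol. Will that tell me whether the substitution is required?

Change the overnight to M9 with xylose and 40 mM succinate. Try 5 to 10 mM xylose, an unoptimized starting range. Many serA mutations can relieve feedback inhibition, and glycerol can favor them even with succinate present. They would pass through your washes and make the substitution seem unnecessary.

Start eight precultures from separate colonies, treating the evolved parent alike. Wash, inoculate at OD600 0.01 with supplemented viability controls, and follow each for at least five days. Resequence all of serA wherever revertants grow. Evidence for xylose is limited, so compare both overnight media yourself.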